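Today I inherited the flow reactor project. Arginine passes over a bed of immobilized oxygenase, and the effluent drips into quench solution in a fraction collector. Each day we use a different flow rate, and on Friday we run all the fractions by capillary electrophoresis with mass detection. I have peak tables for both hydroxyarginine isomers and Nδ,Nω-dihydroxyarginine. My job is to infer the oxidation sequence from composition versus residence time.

Each fraction has two clocks: its time on the enzyme and its time in the rack. Plotting only the first assumes that nothing happens during the second. Yet dihydroxyarginine can fall back to monohydroxyarginine with no enzyme present. Monday's fractions could look rich in an intermediate simply because they waited longest. Running arginine over bare beads would miss this, as no dihydroxy product would form.

My priority is to hold residence time fixed and vary the wait. I will collect a fraction rich in dihydroxyarginine, quench it, filter out any leached protein and measure it at once. An internal standard will cover evaporation and injection differences. The same vial will stay on the bench for repeat runs at four hours, one day and seven days, with each isomer followed separately.

If an isomer builds up as dihydroxyarginine drains away, some of it forms outside the reactor. I have little evidence about how fast that happens in our buffer, and a change by day seven says little about the first hour. I will redo the flow series with one short, fixed delay before proposing any sequence.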